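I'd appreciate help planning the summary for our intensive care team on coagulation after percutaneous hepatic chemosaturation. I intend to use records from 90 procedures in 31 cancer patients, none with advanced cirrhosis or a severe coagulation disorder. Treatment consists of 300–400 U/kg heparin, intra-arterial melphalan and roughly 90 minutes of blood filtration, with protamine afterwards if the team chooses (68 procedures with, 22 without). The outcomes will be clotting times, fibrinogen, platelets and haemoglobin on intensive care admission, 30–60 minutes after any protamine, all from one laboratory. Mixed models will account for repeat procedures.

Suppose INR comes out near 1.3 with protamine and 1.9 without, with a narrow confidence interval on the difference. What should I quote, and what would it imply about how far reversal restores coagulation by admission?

Because the team chose who received protamine, the groups could have differed beforehand. However, without advanced cirrhosis or severe coagulation disorders, baseline INRs should cluster around 1.0–1.1. A pre-existing gap approaching 0.6 is implausible, and preferentially reversing patients who were bleeding would tend to narrow the difference. Selection may alter the estimate modestly but is unlikely to explain it.

INR is also an imperfect gauge of heparin, since many reagents neutralise ordinary therapeutic concentrations. A dose of 300–400 U/kg can exceed that capacity, so residual heparin credibly explains the higher value. Its exact size depends on the reagent, which using one laboratory should keep consistent. Protamine cannot replace platelets, fibrinogen or factors lost through filtration and dilution.

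The summary should quote an admission INR of about 1.3 with protamine (68 procedures) versus 1.9 without (22), giving the mixed-model difference of about 0.6 with its confidence interval as an observational comparison in 31 patients. This supports substantial but incomplete restoration of plasma clotting by admission, since 1.3 remains slightly above normal. The aPTT should be shown alongside as the better indicator of residual heparin, together with platelets, fibrinogen and haemoglobin, because INR alone does not establish normal haemostasis or less bleeding.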